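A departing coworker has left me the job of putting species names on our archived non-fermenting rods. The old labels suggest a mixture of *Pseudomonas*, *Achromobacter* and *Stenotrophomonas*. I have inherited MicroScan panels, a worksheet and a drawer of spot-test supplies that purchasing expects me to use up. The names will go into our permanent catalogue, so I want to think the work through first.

Which inherited item could change a name unnoticed? The oxidase swabs could. Certain products call *S. maltophilia* positive, and MicroScan may then choose a different non-fermenter from identical wells. Another swab from that drawer would share any bias.

So I'll borrow a different maker's test. Besides the usual *P. aeruginosa* and *E. coli*, which say nothing about borderline species, I'll challenge both products with ten or more confirmed *S. maltophilia*. Each pair of readings gets one overnight blood agar culture and the prescribed times. The effect is only thinly documented, and this will show whether I have it.

My rule, fixed today, is that conflicts go to the product that detects the positive control yet reads those isolates as negative. If my swabs give unexpected positives, I'll cross-check every positive they produce, and rerun the biotype calculation wherever the entry changes. Where both are positive, I'll accept that, since some strains are. Old labels won't decide anything.

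I'll catalogue both readings with their lots, and freeze a discordant isolate for future deliveries.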